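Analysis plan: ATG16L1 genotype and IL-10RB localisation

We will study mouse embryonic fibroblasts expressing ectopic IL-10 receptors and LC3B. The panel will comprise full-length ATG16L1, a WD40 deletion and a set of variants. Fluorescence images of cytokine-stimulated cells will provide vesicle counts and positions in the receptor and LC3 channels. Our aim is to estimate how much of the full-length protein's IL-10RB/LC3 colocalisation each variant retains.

Treatment. All lines will receive bafilomycin A1 before IL-10. Ligand alone leaves too little overlap to compare, whereas pretreatment yields substantial overlap with full-length ATG16L1 and less with the deletion. Since the best regimen is unsettled, we will begin with 75–100 nM for one to two hours, followed by 50 ng/ml IL-10 for 30 minutes in the continued presence of drug.

Outcome. The endpoint, named "overlap under bafilomycin", will be the fraction of receptor vesicles per cell that are LC3-positive. Total vesicle counts will accompany it, because deletion cells form fewer early receptor vesicles and reduced overlap need not be specific to LC3.

Controls. Images with one channel shifted will estimate chance overlap. If drug-only samples contain as many LC3-positive receptor vesicles per cell as samples given both agents, we will not ascribe the overlap to IL-10.

Decision rule. If the full-length and deletion lines fail to separate, we will adjust dose or timing before ranking anything. Once they separate, variants will be ranked by (variant − deletion)/(full-length − deletion).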